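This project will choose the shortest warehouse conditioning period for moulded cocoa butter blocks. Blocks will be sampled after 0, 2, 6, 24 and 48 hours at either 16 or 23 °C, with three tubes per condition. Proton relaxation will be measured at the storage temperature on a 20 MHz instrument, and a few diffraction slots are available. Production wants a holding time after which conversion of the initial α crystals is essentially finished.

The holding time depends on when α disappears, so the analysis must avoid creating it. Fitting the free induction decay (FID) with one function per phase can put a tenth to nearly a third of the signal into nonexistent α, probably because the Gaussian compensates for an inadequate β/β′ shape. Converted blocks would seem unfinished, and the warmer, partly melted ones could seem mainly α.

1. We will record about 100 µs of FID followed by a CPMG train long enough to capture the liquid decay. The echoes help separate semisolid from liquid.

2. We will represent α by exp[−½(t/T)²], using 20 linearly spaced T values held strictly within 11–13 µs.

3. We will represent β/β′ by exp[−½(Bt)²]·sin(At)/(At), using 40 linearly spaced A values from 0.145 to 0.190 rad/µs, together with 100 terms exp(−t/T) spaced logarithmically from 17 to 45 µs.

4. We will add 100 log-spaced exponentials from 50 µs to 2 ms for semisolid, and 100 from 2 ms to 1.2 s for liquid.

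5. We will choose B to minimise residuals for a well-tempered reference, expecting 0.060–0.067 µs⁻¹, and keep it constant thereafter.

6. We will fit each complete decay by non-negative least squares with only amplitudes free. Class sums will be divided by the total, with both β/β′ families pooled and semisolid listed separately.

7. As a check, we will fit the FID alone to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters positive and free, and calculate M₂ = 1/T² + A²/3. Values near 0.007 µs⁻² indicate α, whereas 0.014–0.016 µs⁻² contradicts a mainly α solid.

8. We will select the earliest time at which α reaches a low plateau within replicate scatter and M₂ agrees. We will not require zero, because several percent of false α can remain, and tubes with little solid can differ by as much.

9. We will confirm that time and the preceding one by diffraction. The NMR fractions are semi-quantitative, have been validated only narrowly, and cannot establish whether the product is β or β′.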